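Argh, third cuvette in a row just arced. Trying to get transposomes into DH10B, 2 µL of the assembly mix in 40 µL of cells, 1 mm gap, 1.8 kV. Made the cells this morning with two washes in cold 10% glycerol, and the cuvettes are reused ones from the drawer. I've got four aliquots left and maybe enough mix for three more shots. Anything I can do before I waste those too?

It's most likely salt, from the mix or from cells that only had two washes. Pool your aliquots, wash twice more in 1 mL of ice-cold 10% glycerol, and resuspend in about 140 µL. Get new cuvettes too, since reused ones can hide salt or cracks.

Pulse 35 µL of cells alone first, chilled, with no bubbles and the cuvette wiped dry. A time constant around 4.5 to 5 ms at 200 Ω and 25 µF means they're fine. If that arcs, save the mix and make new cells with four washes.

Otherwise, use just 0.5 to 1 µL of mix. If it still arcs, drop-dialyse the rest on a 0.025 µm membrane over 10% glycerol for 20 minutes. Add SOC immediately and plate even arced shots, as they sometimes give colonies.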